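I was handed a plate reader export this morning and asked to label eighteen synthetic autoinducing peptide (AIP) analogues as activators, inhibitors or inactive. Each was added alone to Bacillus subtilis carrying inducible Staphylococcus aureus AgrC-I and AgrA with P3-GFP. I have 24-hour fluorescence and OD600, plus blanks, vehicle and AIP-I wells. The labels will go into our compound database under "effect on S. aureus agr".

A quick sort by brightness could file inhibitors as activators. AIP-III inhibits group-I S. aureus, yet in Bacillus it gives about 70% of the AIP-I response, and close analogues can activate too. Size won't transfer reliably either, since basal AgrA activity can leave only a twofold window.

Today I can calculate F, the blank-corrected fluorescence per OD600, and score each peptide as (F_sample − F_vehicle)/(F_AIP-I − F_vehicle). I'll keep negative scores, which may reflect inverse agonism.

The plate I most need is still missing: all eighteen against AIP-I, including the bright ones. Anything that raises signal alone but lowers it in competition is a partial agonist here and possibly a native inhibitor. I'll add AIP-II and AIP-III alone to see where known inhibitors land, and uninduced wells to measure background. If induction alone is bright, I'll check an AgrA-only strain and titrate the inducer, rechecking growth and inhibition.

Ranking will need dose–response curves. The database labels stay provisional until an S. aureus reporter confirms their direction.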